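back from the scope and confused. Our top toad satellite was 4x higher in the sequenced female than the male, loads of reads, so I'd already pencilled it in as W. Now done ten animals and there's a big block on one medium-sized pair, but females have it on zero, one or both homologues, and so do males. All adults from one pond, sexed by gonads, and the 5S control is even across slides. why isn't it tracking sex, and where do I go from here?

It's almost certainly an autosomal array size polymorphism. Zero, one or two blocks in both sexes rules out W specificity, and the even 5S argues against technical failure. Your sequenced female probably just carried more or larger arrays than the male.

1. Confirm by FISH or qPCR on the sequenced pair, if material remains.
2. Sequence your ten animals individually at low coverage, looking for repeats that separate the sexes consistently. More cheaply, screen your remaining candidates across them by qPCR before using slides.
3. Look for male bias too, unless ZW is established, since toads have both systems.
4. Hybridize a few highly or moderately abundant families regardless of ratio, comparing band positions between sexes. Autosomal copies can mask a W block, and equal amounts can sit on different arms of Z and W.
5. If nothing tracks sex, try RADseq on 15 to 20 per sex. Toad sex chromosomes are often barely differentiated and may have no distinctive satellite.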